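When you score nodulation, you usually cut nodules open and take a pink interior to mean leghaemoglobin and rhizobia. In cytokinin-treated chickpea, this test misleads. Uninoculated plants form pseudonodules that develop pink centres and peripheral vasculature as they mature, resembling infected nodules. The colour appears consistently, though the evidence for both features is visual and unquantified. You might suspect contamination, but cytokinin induces these structures without rhizobial infection. The pigment's identity isn't established.

This holds for chickpea grown in vermiculite without added nitrogen and watered with the synthetic cytokinin benzylaminopurine (BAP). Pink centres are visible in four-week-old pseudonodules after 5 μM BAP, and peripheral vasculature is visible two weeks after 10 μM. Young pseudonodules lack both. Whether the pink colour extends across cultivars, or to natural cytokinins, field soil or other legumes, isn't established. For ordinary inoculated plants given no cytokinin, colour remains a useful guide.

In BAP-treated chickpea, judge infection from stained sections, including sections of the pink structures. Embed them in 3% agarose, cut 100 μm sections and stain with 0.05% toluidine blue at pH 4.4. Nodules infected with Mesorhizobium ciceri show large, dark purple cells, whereas pseudonodules show smaller cells without intracellular staining. This distinguishes the two when both are pink, although the stain isn't specific to rhizobia and could miss sparse infection.

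To check whether colour misleads in your system, grow uninoculated plants with your cytokinin dose beside uninoculated and inoculated solvent controls. Once the structures are mature, halve them, note their colour and stain a few.

If that check leaves you unsure whether rhizobia are present, start with a re-inoculation test, which costs another round of plant growth. Surface-sterilise the structures in 1% sodium hypochlorite for 5 minutes, rinse and crush them, and culture on Bergersen's Modified Medium for 48 hours at 28°C. Then inoculate sterile-grown chickpea with the isolates. Bacteria do grow from pink pseudonodules but fail to nodulate fresh plants. Process true nodules alongside, and you will know the test is working when their isolates produce nodules.

If your plants receive both cytokinin and rhizobia, run the same three-group check. If colour misleads, first try sectioning a random sample of structures from each plant and multiplying its total count by the infected fraction. How well this works on such mixtures isn't established.

Let the check decide how you score. If uninoculated plants have cells that look infected, confirm rhizobia by re-inoculation, then fix any contamination and repeat. If pink is confined to infected nodules, keep using colour. If pink structures lack infected cells, score by stained sections.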